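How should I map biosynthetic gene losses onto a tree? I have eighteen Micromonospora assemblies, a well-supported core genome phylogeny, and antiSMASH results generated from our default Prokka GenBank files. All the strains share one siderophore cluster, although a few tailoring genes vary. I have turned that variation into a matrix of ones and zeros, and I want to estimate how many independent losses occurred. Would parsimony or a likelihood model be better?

**Best answer:** Rebuild the matrix before choosing, because either model will believe your zeros. Prokka normally rejects a protein-coding gene if an RNA prediction overlaps it on either strand, however unconvincing that RNA is, and antiSMASH inherits the decision. Close relatives can share the same spurious tRNA, making the artefact resemble a tidy ancestral loss.

Feed each unannotated assembly to `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir strainA strainA.fna`. Changing the input is essential, as the gene finder leaves already annotated records alone.

Assign orthologues using protein similarity and neighbourhood, and recover the old tags from coordinates and strand. Challenge every remaining zero with tblastn and inspection of the locus. Code intact, conserved genes as present even where a tRNA call conflicts, record disrupted genes separately, and treat positions beyond contig ends as missing data.

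How often this omission occurs is not known, but comparing your two matrices will show whether it affected you. Then fit a likelihood model with separate gain and loss rates, using parsimony as a cross-check.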